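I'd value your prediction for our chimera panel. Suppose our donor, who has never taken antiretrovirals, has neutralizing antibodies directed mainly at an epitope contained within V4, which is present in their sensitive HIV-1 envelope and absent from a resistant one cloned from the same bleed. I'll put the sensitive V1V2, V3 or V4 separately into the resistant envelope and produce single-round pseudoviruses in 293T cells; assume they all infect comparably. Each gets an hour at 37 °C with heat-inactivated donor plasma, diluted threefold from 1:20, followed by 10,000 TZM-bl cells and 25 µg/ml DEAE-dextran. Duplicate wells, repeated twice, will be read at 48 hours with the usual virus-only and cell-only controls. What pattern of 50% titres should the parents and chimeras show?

TZM-bl cells report Tat-driven luciferase expression, so anything that reduces entry, reverse transcription, integration or cell health can look like neutralization. Antiretrovirals would be the most serious source of that in plasma, but your donor has never taken them, and heat inactivation deals with complement. Anticoagulant, other inhibitory proteins or mild toxicity could still lower the signal at 1:20, and your plasma-free controls would not identify the cause.

Consider, though, what you would see with no neutralizing antibody at all. These viruses share a backbone, producer cells and target cells, and infect comparably, so nonspecific inhibition should affect all five similarly and fade within the first few dilutions. To mimic your expected result, it would have to be severalfold stronger against precisely the two viruses carrying the sensitive V4. That is unlikely. It could hide a very weak antibody response, but the resistant parent will show you how high that background is.

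The other consideration is that a transplanted loop can change glycan packing or exposure elsewhere on the trimer. However, your epitope is contained within V4, and both envelopes come from the same bleed, so it will probably be presented properly. Context might shift the titre by roughly two- or threefold, but is unlikely to reverse the pattern.

I expect a high 50% titre, expressed as reciprocal dilution, for the sensitive parent and a similar or somewhat lower titre for the V4 chimera. The resistant parent and the V1V2 and V3 chimeras should cluster at low titres, possibly below 20, with any residual activity reflecting minor antibody specificities or plasma background. The absolute values depend on your donor's potency. That pattern would show that the sensitive V4 is sufficient to transfer sensitivity into this resistant envelope, and your design should reveal it as planned.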